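A leaf that stays firm after injection with a pectate lyase seems to show that this wall-digesting enzyme is weak. Yet an enzyme that barely works in neutral buffer may soften leaves within hours in acid. Whenever candidates have different optima, uniform treatment rewards those that happen to match it.

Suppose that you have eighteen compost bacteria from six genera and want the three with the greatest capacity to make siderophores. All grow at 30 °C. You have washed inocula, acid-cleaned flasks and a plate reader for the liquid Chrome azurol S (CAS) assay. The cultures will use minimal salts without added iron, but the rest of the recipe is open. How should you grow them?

These candidates are diverse too, so any single recipe may handicap some.

| Enzyme test | Compost screen |
|---|---|
| Different enzymes | Different strains |
| Buffer pH | Carbon source |
| Firm leaf | Weak CAS response |
| Good enzyme dismissed | Good producer discarded |

Among soil bacteria, succinate can mask a productive Rhodococcus, and glucose a productive Pseudomonas. For compost strains this is a suspicion, which a change of rank between substrates would confirm.

Unlike pH, substrates form no continuous scale, so try them individually. Grow every strain on 20 mM glucose and, separately, on succinate, adding a 5 mM benzoate series if feasible. Compare 70 and 7 mM phosphate on several, because the lower, assay-friendly level can cost nearly two-thirds of the yield. To assay full-phosphate cultures, dilute supernatant and blank fivefold in water. Choose your three by their best titers across media.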